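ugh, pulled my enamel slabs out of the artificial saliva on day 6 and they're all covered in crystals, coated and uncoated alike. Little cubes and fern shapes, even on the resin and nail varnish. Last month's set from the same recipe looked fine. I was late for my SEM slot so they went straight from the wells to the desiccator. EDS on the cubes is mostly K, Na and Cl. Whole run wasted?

Probably not. Those cubes and ferns are KCl and NaCl from artificial saliva drying on the unrinsed slabs, which is why they're on the resin and varnish too. They dissolve readily in water, while any apatite underneath will stay put.

1. Try one slab first. Give it three 30 second rinses in fresh deionized water, swirling gently. Avoid wiping, sonicating or long soaks, which can remove new mineral.
2. Wick the water off from an edge and dry it overnight in the desiccator.
3. Check by SEM and EDS. The cubes and ferns should be gone, with K gone and Na and Cl down to traces. If they linger, rinse again.
4. Wash the rest identically, controls included, and note the extra wetting and drying.

If any slabs are already sputter coated, the film may trap salt or lift during washing, so use unsputtered ones where possible. Failing that, fracture them and image the cross section. Should a deposit rich in Ca and P remain on the resin, that's separate precipitation, and I'd check the solution's pH and clarity.

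Hold off on hardness or XRD until the salt is gone. Dried slabs can still be compared, but don't return them to the wells as an uninterrupted time course. Next time, put rinse water beside the plate before you start.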